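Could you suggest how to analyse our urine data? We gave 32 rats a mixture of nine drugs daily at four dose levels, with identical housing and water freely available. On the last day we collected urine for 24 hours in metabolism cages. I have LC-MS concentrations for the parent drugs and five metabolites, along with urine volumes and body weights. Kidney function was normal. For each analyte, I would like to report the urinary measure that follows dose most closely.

Make concentration your default. Converting to amount excreted is tempting, but it can weaken the dose relationship for most of a panel like yours. Uniform housing and full-day collection probably remove much of the dilution already, while urine lost in the cage makes volume noisy. Even polar metabolites may gain only a few hundredths in R², or lose, so don't assume their scatter is dilution.

The evidence is limited, so test each analyte:

1. Plot volume against dose. A trend means conversion also changes the signal.
2. Compute concentration times volume, also per kilogram if you dosed that way and weights differ.
3. For detected values, subtract dose-group means from log concentration and log volume.
4. Regress the concentration residuals on the volume residuals. Multiplying reduces log-scale scatter only if the slope is below −0.5.
5. Fit both measures against dose in the same rats, and bootstrap rats within groups for an interval on the R² difference. Switch only for a convincing gain.
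6. Examine rank correlation and separation of neighbouring doses, since a plateau also lowers R².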